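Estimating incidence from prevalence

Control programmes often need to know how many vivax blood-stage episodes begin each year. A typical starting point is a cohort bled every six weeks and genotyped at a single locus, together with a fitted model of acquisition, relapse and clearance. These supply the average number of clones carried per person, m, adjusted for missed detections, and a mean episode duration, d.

The usual calculation is incidence = m/d with error allowed on either side, but the fitted d is probably too small. Because relapses can share a genotype, the model tends to divide lengthy infections into short episodes separated by overly quick relapses. If true duration is double the estimate, true incidence is half. Read d as a probable floor and m/d as a probable ceiling. To see how low incidence could be, simulate much longer durations, refit with priors unchanged, and recalculate using each true duration whose fit resembles yours.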